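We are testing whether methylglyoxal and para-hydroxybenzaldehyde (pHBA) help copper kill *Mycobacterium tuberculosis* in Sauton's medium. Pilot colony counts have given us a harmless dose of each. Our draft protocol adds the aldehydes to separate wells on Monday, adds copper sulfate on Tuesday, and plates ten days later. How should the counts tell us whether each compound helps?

Each count is the untreated count multiplied by an aldehyde effect, a copper effect and their interaction. Dividing out the separate effects gives

I = log10(combination/aldehyde only) − log10(copper only/untreated).

Nothing here cancels timing, which can reverse the sign. Methylglyoxal sensitizes (I < 0) when added with copper but appears protective beforehand. pHBA sensitizes when added 24 hours earlier but appears protective simultaneously. Your Monday dosing could therefore miss methylglyoxal. Move it to Tuesday, keep pHBA on Monday, and match controls to each schedule. The protection is unquantified, so run both schedules to measure it.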